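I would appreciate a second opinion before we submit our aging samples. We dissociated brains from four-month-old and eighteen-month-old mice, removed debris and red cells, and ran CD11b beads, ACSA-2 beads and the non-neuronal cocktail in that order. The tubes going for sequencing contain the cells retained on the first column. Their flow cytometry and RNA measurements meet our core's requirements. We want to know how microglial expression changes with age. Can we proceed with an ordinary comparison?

Yes, you can. The known weakness of this workflow lies at its far end, where neurons are collected because they failed to bind. Endothelial cells or oligodendrocytes that the cocktail labels poorly can join that flow-through, which is when CD31 MicroBeads or prior anti-O4 depletion may help. Reports on this are mixed, so check Cldn5 and Olig2 against Map2 yourself if you ever sequence those neurons.

Your samples were captured for carrying CD11b before the cocktail was added. Its performance cannot affect them, and there is no reason to repeat the isolation with more beads.

1. Keep the cytometry results as your purity record, remembering that CD11b also captures other myeloid cells.
2. Prepare every library with the same method, suited to the RNA amounts you measured.
3. Balance young and old animals across preparation batches and sequencing runs.
4. Confirm the expected microglial markers during routine quality control.
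5. Test for differential expression by age, treating each mouse as one replicate and controlling the false discovery rate.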